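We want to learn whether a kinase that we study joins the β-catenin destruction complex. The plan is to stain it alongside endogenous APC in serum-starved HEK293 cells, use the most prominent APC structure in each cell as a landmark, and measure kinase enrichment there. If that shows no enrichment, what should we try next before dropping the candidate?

Your test is only as good as its landmark, and you are choosing that by prominence in cells that make a viral protein. Such proteins can build structures of their own from host components. Those may be the most visible objects in the cell while having a different membership from the native assembly.

HEK293 constitutively makes adenoviral E1B-55k, which can corral APC, AXIN1, DVL2 and tankyrase without any overexpression. The result is typically one perinuclear aggregate of 1–4 µm, just what your rule would select. Your kinase could be absent from it and still join native complexes, so you might discard a true partner. Enrichment there would be ambiguous as well. Not every lab sees these bodies clearly, and being near the nucleus doesn't convict one.

I would therefore identify the landmark first. Co-stain E1B-55k and make a filled three-dimensional mask, so that the core within its shell is included. In 100 or more cells, measure the kinase separately in masked bodies, other APC foci and diffuse cytoplasm. Repeat after depletion with two independent E1B-55k siRNAs alongside a control, verified by immunoblot at about 72 hours.

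Masking can't return trapped APC to the cytoplasm, so also run the test in a line with intact WNT signaling and no E1B-55k. If staining there is diffuse, keep the candidate open, since native complexes may be below confocal resolution.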